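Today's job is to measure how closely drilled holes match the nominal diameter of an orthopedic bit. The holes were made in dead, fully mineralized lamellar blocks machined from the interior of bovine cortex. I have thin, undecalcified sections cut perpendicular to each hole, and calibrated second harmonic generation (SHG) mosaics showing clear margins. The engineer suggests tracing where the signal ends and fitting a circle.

The signal in these mosaics comes from ordered collagen, so it ends where the matrix ends. That edge can differ from the mineral boundary on a forming surface, where bright, unmineralized deep osteoid may cover the bone. My margins, though, were drilled through dead, fully mineralized material, and nothing could have laid osteoid on them afterward. Collagen and mineral stop at the same cut.

I will follow the suggestion: trace each margin, fit a circle, and subtract the bit diameter from the fitted diameter. No mineral map is needed.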